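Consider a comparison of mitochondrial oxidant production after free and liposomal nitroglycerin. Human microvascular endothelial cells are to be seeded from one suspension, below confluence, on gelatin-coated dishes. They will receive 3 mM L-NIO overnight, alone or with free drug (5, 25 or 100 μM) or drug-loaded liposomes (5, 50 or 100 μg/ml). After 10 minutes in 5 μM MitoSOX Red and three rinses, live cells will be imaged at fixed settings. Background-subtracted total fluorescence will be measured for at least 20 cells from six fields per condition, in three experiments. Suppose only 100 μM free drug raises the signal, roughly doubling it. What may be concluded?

The signal begins with drug reaching the cells. Free nitroglycerin at 100 μM is about 23 μg/ml, so the highest liposome dose, if expressed as total material, would match it only at roughly 23% loading. At an illustrative 10%, it supplies about 44 μM, between the inactive and active free doses, and some may remain in the vesicles. This limits any claim that encapsulation itself is protective, though it leaves the observed comparison intact.

MitoSOX then enters the cells, accumulates according to mitochondrial membrane potential and is oxidised. Superoxide yields one fluorescent product, while other oxidants yield another that ordinary imaging cannot separate. Oxidised dye can also move to nuclear DNA and brighten there. Depolarisation would generally reduce mitochondrial loading, so it is a poor explanation for a doubling, and marked nuclear staining would be evident in the images. With a mitochondrial pattern, increased oxidant production is the natural reading, and it fits the known behaviour of high-dose nitroglycerin.

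After rinsing, the retained product is summed over each cell. Spreading redistributes that fluorescence over more pixels but has little effect on the background-subtracted total. Density could affect metabolism or dye supply, but the dishes share one suspension, coating and overnight interval, and subconfluent cells can be outlined individually. Producing a twofold artefact would need something like doubled mitochondrial content or a gross difference in density confined to one condition, which is unlikely here.

The supported conclusion is that, in L-NIO-treated endothelial cells, 100 μM free nitroglycerin roughly doubles MitoSOX oxidation, consistent with increased mitochondrial oxidant production, whereas 5 and 25 μM free drug and liposomes up to 100 μg/ml cause no detectable increase. The liposome doses should be reported in nitroglycerin equivalents, with any claim of protection at equal dose reserved for a preparation that supplies 100 μM.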